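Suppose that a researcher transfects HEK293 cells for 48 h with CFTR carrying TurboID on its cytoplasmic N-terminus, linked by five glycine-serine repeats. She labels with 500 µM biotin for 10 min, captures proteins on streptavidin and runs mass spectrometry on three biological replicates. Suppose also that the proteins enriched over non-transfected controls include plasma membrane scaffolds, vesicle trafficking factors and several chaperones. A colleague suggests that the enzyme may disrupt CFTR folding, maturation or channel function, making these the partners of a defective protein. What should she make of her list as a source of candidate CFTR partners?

Let's start with what the colleague's idea requires. The fusion would have to leave most CFTR misfolded or stranded in the endoplasmic reticulum. We have a roughly 35 kDa enzyme on a flexible linker at the cytoplasmic N-terminus, where CFTR generally tolerates additions such as GFP while still trafficking and conducting chloride. We have also left the C-terminal PDZ-binding motif free to engage scaffolds. Subtle effects on N-terminal contacts are possible, but wholesale failure is unlikely.

Do the chaperones suggest otherwise? Even wild-type CFTR folds inefficiently, and at 48 hours our cells are still making plenty of it. A ten-minute pulse samples molecules that are folding, travelling and sitting at the surface, so we expect chaperones, trafficking factors and membrane scaffolds together. A badly retained protein should give us a list dominated by quality control machinery.

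Now let's look at the comparison. Non-transfected cells account for naturally biotinylated proteins and bead binders, but not for abundant bystanders labelled by any TurboID. That could explain some individual hits, so a membrane-targeted TurboID control would help us rank them.

She can therefore use the list as a reasonable source of candidate CFTR partners, remembering that it reports proximity. Nothing in it points to a defective bait. A blot for the mature, complex-glycosylated fusion would cheaply address maturation, and she can go on to test her best candidates with untagged CFTR.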